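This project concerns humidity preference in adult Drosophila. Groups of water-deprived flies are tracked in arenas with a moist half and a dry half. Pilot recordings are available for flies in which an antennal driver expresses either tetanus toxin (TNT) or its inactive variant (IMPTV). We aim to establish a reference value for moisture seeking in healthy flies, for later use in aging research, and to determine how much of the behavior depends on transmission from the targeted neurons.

**Reference group.** The reference value will come from flies carrying UAS-TNT and the driver's empty landing site. The pilot IMPTV score will be treated as a possible underestimate, because inactive toxin can itself reduce a behavior to an intermediate level. Whether it does so in this assay remains to be measured.

**Design.** Reference (B), IMPTV (I) and TNT (T) flies will be tested together in matched backgrounds, with driver-only flies checking for GAL4 effects. Each arena will contribute one score, (moist time − dry time)/total time.

**Estimates.** Tukey confidence intervals will accompany the total deficit (B − T), the cleavage-independent loss (B − I) and the additional loss from synaptic block (I − T). The last assumes comparable expression.

**Decisions.** We will ascribe the deficit to silencing if both B and I exceed T and B − I is small with a narrow interval. Nonsignificance alone will not suffice. An intermediate I will be reported as a possible nonspecific contribution. Similar reductions in I and T will prevent attribution to silencing. In every case, B will remain the reference value.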